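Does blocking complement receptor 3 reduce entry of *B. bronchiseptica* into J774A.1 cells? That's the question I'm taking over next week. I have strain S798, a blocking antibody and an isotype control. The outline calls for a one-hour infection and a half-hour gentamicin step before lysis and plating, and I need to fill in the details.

The natural move is to copy 100 µg/mL from an *E. coli* protocol. But S798 can survive that for half an hour. Killing it all apparently takes nearer 1 mg/mL, although I wouldn't call that well documented.

My unblocked wells should return only around 0.01% of the input, and I'm looking for a drop from there. Even a few survivors outside would put a floor under the counts, and I might wrongly dismiss the receptor.

So I'll first mix my entire inoculum with assay medium alone at 0, 0.1, 0.3 and 1 mg/mL, wait 30 minutes, wash and plate. I'll spread whole samples, because my detection limit must sit far below the blocked wells. That won't exclude survivors clinging to macrophages, but it will show whether free bacteria die.

Leaky cells would admit gentamicin and mimic blocking. I'll skip the spin, stay around 100 bacteria per cell, and check before lysis that lactate dehydrogenase release is near uninfected levels.

As long as the no-drug plate grows, the smallest dose that leaves a bare plate goes into my protocol.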